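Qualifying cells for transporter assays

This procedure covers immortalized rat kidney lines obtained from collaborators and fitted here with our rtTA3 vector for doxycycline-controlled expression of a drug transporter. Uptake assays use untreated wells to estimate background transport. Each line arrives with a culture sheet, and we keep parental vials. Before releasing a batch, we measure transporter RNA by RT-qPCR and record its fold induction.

1. Obtain the immortalization history, including regulators and promoters. A Tet-Off line may retain tTA, which would drive the transporter without doxycycline, even in tetracycline-free serum. Subtracting untreated uptake would then remove real signal.

2. Transfect parental cells with a Tet-responsive reporter lacking rtTA. Strong, doxycycline-suppressible signal indicates tTA. Continuous expression is known in human HGrC1 cells but only inferred for other tTA-positive lines, so test each one.

3. Sample engineered cells at 0, 24 and 48 hours, with and without drug. Record ΔCt (transporter Ct minus reference Ct) alongside induction, 2^(untreated ΔCt − treated ΔCt). Both matter because a ratio near one can mean always on, with abundant RNA, or never on, with scarce RNA.

4. Compare parental growth with and without doxycycline, because silencing tTA-driven immortalizing genes could change cell numbers.

5. If tTA is active, label the line constitutive. Assay several clones against identically selected fluorescent-protein-only controls, which supply a valid background. Otherwise, use untreated wells after confirming their low expression.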